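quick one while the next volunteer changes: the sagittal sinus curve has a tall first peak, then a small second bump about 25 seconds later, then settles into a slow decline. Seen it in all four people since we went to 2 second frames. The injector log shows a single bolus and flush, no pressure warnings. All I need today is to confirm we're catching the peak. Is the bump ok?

Yes, the bump is normal. It's recirculation: the bolus has gone round the body and is passing through the brain again, more diluted and spread out. About 25 seconds after the first peak is typical, and the slow decline follows as contrast distributes into body tissues and is cleared by the kidneys. Slower frames tend to blur the bump away, which is why it appeared when you went to 2 seconds.

Seeing it separately is a good sign that you're sampling fast enough. To confirm you're catching the peak, glance at one of the curves you already have:

- There should be several flat baseline frames before the rise, showing that the scan started in time.
- The first pass should span several frames, with points on both the upslope and the downslope. It's usually around 10 seconds wide at half height after a quick bolus, so expect roughly five.
- The top should be pointed or rounded. A flat top can mean the signal is saturating, which matters for later quantification, but your tall peak is reassuring.

When you come to the analysis, leave the bump in the input function, because the tissue sees that second pass too. Go ahead and scan the next volunteer with the same settings.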